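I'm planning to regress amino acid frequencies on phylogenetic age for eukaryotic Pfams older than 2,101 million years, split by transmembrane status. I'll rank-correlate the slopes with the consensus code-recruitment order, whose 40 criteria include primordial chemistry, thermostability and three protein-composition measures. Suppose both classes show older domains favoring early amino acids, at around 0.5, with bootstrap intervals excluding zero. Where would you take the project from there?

One thing to consider is circularity, since protein composition helps define the recruitment order. But it supplies only three of 40 criteria, and overall abundance is a different quantity from a slope against age. Those three would have to move the consensus ranks substantially to generate a correlation of 0.5, which is unlikely. Rebuilding the order without them is a quick confirmation, and I'd expect little change.

The harder issue is interpretation. Early amino acids tend to be small and cheap to make, so long-term selection could favor them independently of the code's history. Agreement between transmembrane and soluble domains argues against a simple hydrophobicity effect, although it leaves cost open.

I'd take the result as real, moderate support for ancient domains retaining a signature of recruitment order, and next locate that signal in time. Use bacterial and archaeal gene trees to separate families present in the last universal common ancestor from later ones, accounting for horizontal transfer, and reconstruct their ancestral compositions. A recruitment legacy predicts enrichment concentrated in the oldest families, stronger in ancestral sequences and conserved sites, and persisting after adjustment for biosynthetic cost and GC content. A similar trend among families born well after the code was complete would favor ongoing selection.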